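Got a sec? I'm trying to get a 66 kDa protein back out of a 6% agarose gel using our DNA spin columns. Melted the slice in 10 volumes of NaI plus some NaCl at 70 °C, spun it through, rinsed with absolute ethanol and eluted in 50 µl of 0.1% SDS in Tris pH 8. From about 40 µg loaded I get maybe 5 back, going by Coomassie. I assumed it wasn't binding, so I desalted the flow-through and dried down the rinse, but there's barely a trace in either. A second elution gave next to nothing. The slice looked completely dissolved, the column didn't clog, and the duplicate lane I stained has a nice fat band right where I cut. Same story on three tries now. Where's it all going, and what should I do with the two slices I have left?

Most of it is probably still on the silica, which fits your empty flow-through, wash and second elution. The likely fix is to add fresh β-mercaptoethanol or DTT to about 1% before melting. Protein heated in iodide without reductant binds but elutes poorly, possibly because oxidation crosslinks it, and reductant in the eluent alone won't make up for that. Less likely, it stuck to the melting tube, or you're underestimating recovery. If by Coomassie you mean a Bradford assay, SDS interferes, so compare bands on a gel instead.

Check before touching either slice. Pry the membrane out of a used column and heat it in 50 µl of reducing sample buffer containing 2% SDS at 95 °C for five to ten minutes. Rinse the melting tube with hot sample buffer too, if you have it. Run both beside your eluate and 1, 2 and 5 µg of starting material. A strong band locates the loss and may rescue some protein, though a blank won't rule out irreversible binding.

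Then try one slice with 10 volumes of 7.5 M NaI, 4 volumes of 3.75 M NaCl and the reductant. Heat only until dissolved, then load, rinse and elute as before. The size of the gain is uncertain, so check it on a gel before using the last slice.

If recovery stays poor, or you need intact disulfides or activity, electroelute. Seal the slice in 10 to 14 kDa cutoff dialysis tubing with about 0.5 ml of 25 mM Tris, 192 mM glycine and 0.1% SDS. Run it in the same buffer in a horizontal tank at about 100 V for one to two hours, keeping it cool. Reverse the current for 30 seconds to release protein from the tubing, then collect the liquid and concentrate it in a 10 kDa centrifugal filter. Stain the spent slice to confirm the protein has left.

If you can't electroelute, freeze and thaw the slice, crush it finely and shake it overnight at room temperature in three volumes of 50 mM Tris pH 8 with 0.1% SDS. Spin through a cellulose acetate filter, extract once more and pool. With either fallback, leave out the SDS if the gel was native and you need activity, and keep every fraction until you've checked the yield.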